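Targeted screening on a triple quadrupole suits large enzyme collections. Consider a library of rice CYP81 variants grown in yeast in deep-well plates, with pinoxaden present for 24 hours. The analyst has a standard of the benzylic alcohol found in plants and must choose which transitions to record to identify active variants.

The instrument records only what it is told to, so include the carboxylic acid (precursor m/z 347.2) alongside the alcohol (333.2) and aldehyde (331.2), choosing fragments from product-ion scans. The acid is the expected product because its effectively irreversible formation can exhaust the alcohol within a day, despite yeast reductases. This expectation rests on limited evidence, so check pilot wells against empty vector. Before labeling a variant inactive, test both cells and microsomes. Each can miss turnover that the other detects, even when an easier substrate is oxidized.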